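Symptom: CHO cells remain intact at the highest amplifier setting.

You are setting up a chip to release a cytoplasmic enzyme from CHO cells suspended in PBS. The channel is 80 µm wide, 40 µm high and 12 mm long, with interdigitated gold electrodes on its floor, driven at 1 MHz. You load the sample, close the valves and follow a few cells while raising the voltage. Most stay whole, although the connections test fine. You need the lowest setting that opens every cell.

The likely cause is that the liquid is standing still. In conductive buffer at this frequency, negative dielectrophoresis pushes cells off the electrode edges, where the field is strongest, and onto the weak-field centres. They can survive there at voltages that would destroy cells being carried across one edge after another. Waiting longer mainly risks heating your enzyme.

Open the valves and find the threshold with the pump running.

1. Calculate mean speed as flow rate/(width × height), and start at 1–2 mm/s. Here, 18 µL/hr gives about 1.6 mm/s. Transit time is length/speed, or about 8 seconds.
2. Pump for at least 10 seconds, until flow is steady, and confirm that intact cells leave the unpowered chip.
3. Keep pumping, apply your highest voltage, and film both ends, ideally where the channel widens and cells slow down.
4. Allow several transit times, since cells near the walls lag behind.
5. Score complete lysis when cells still enter but no moving cells or streaks leave. Disregard cells already stuck to walls, and make sure none are piling up over the electrodes.
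6. Turn the power off, check that cells return to the outlet, and let the chip cool.
7. Repeat about 1 V lower each time until survivors appear. The last setting that cleared the outlet is your threshold.
8. Repeat at other speeds, expecting faster flow to need more voltage. Record speed and geometry with every threshold.

Track outlet temperature and keep runs short, because damaging heat can build within a minute. Reject runs approaching 50 °C. That limit comes from red cells, and your cells or enzyme may need a lower one.

The evidence for survival at rest is qualitative and also comes from red cells, so check it by applying your final voltage briefly with and without flow. Confirm completeness by counting intact cells in the effluent.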